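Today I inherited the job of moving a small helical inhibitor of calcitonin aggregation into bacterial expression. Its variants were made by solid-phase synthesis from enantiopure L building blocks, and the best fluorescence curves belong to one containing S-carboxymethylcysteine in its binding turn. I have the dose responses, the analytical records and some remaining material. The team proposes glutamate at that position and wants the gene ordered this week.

Is there anything about this residue's origin that argues against glutamate? I would hesitate if it had come from thiol addition to dehydroalanine, because the benefit could then belong to a D epimer or a loop altered during modification. Here it entered the chain as a ready-made L amino acid, with the same backbone configuration that bacteria will provide. That concern does not apply, and glutamate is the sensible match for charge and approximate size. I will order the gene and run our normal potency check against the leftover synthetic sample.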